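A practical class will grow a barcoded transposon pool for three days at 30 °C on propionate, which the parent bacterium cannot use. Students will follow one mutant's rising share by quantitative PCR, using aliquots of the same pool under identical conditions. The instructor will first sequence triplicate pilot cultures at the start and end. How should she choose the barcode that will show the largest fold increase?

Here single mutants are ranked against a background that hardly grows. In such a contest a feeble grower can win by an enormous margin, and a benefit that requires two changes goes unseen. The propionate winner may well be feeble. Someone building a strain could therefore be disappointed by its deletion, and would be wise to make a double with a well-supported second repressor at the outset.

The class, however, will measure enrichment itself, against the same competitors. Slow growth in pure culture, or a better double mutant that isn't in the pool, cannot change that answer.

Rank the barcodes as usual by log2(final abundance/initial abundance). Take the highest scorer that has adequate starting counts and agrees across the three pilots, and design the assay for it.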